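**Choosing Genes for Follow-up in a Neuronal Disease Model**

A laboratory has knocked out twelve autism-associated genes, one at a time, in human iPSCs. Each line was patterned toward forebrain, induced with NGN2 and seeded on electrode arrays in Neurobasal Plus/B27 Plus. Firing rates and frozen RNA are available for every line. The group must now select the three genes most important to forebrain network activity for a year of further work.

The ranking depends on which neurons were recorded. Seeding directly into Plus shifts young NGN2 neurons posteriorly despite patterning, and they keep firing, so a forebrain-specific gene could appear unimportant. Before ranking, test control RNA for raised HOXA1 and reduced TBR1 against a verified forebrain culture.

If identity is doubtful, remake the cultures. Complete four to six days of BMP, MEK and WNT inhibition, preferably six, before doxycycline. Crucially, spend the first week after replating in standard Neurobasal with retinoid-free B27, and only then introduce Plus. Confirm FOXG1 and TBR1, record again, and rank those results.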